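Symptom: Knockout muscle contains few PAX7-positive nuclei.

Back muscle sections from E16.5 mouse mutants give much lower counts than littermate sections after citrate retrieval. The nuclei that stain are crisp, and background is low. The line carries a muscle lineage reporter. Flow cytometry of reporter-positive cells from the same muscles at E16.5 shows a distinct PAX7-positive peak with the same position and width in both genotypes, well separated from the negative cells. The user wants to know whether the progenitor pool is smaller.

**Assessment:** Low counts can mislead when a mutation reduces the amount of marker in each cell, as can happen after an upstream regulator is deleted. Cells then slip below the detection threshold while littermates stain well. Here, however, flow cytometry shows that the mutant progenitors carry normal amounts of PAX7, with no dim tail. The cells were selected by lineage, so weak ones had a chance to appear. Littermates are therefore a fair guide to sensitivity, and the usual stain is appropriate.

**Action:** Complete the count with the standard protocol.

1. Select 10–12 µm sections of lightly fixed tissue at matched anatomical levels, and rehydrate them in PBS.
2. Retrieve in pH 6 citrate for 15 minutes at 95°C, followed by 20 minutes of cooling.
3. Block for 1–3 hours at room temperature in 5% horse serum containing 0.5% Triton.
4. Leave PAX7 and myosin antibodies on overnight at 4°C. Keep one section without primary antibody to show background.
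5. Wash, apply secondary antibodies for 45–60 minutes at room temperature, wash again, counterstain the nuclei and mount.
6. Image both genotypes with the same settings, and count blind to genotype.
7. Divide the number of PAX7-positive nuclei by the myosin-positive area. Report that area too, since a smaller muscle can hold fewer cells at a normal density.
8. Average the sections from each fetus, and treat the fetus as the replicate.

**Interpretation:** If the difference remains after normalization, report a reduced density of PAX7-positive progenitors. There is no reason to develop a more sensitive pretreatment for these samples. The count does not explain why there are fewer cells, so follow it with proliferation, cell death or differentiation markers if you need the mechanism.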